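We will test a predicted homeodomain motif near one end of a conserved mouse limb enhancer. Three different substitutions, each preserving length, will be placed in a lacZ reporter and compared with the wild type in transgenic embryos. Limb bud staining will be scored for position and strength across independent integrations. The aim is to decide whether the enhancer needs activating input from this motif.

The primary comparison will be between the substitutions and two nested truncations that remove the motif and its surroundings, all assayed beside the full-length enhancer. Agreement among substitutions is insufficient: in mouse Shh limb enhancer reporters, several changes at one site abolish expression, although cutting off that whole end leaves correctly placed activity. We will use two endpoints because a few dozen extra bases can weaken a truncation.

If only the substitutions lose staining, we will invert the surrounding segment with and without a substitution, using two sets of breakpoints. Restored staining, together with an active unmutated inversion, will be reported as dependence on local arrangement.

Before rejecting an activating role, particularly if inversion fails to rescue, we will mutate adjacent sites singly and with the motif substitution, looking for increased or recovered staining. Any claim that the gene can do without the region will require editing the native enhancer.

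We will accept lost activating input if substitutions and truncations both reduce staining, noting that the truncations remove other sites too.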